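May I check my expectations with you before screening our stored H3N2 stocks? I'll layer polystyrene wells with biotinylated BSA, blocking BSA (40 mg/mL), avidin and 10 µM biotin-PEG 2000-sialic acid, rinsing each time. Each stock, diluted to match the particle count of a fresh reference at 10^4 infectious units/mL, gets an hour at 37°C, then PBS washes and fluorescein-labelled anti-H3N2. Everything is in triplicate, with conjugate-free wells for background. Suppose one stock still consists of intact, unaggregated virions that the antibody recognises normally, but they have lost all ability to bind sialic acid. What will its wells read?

The biotinylated BSA anchors avidin, avidin holds the biotin-PEG, and the sialic acid at the end of that tether is what haemagglutinin grips. Each contact is weak, so a virion stays through the washes by making many at once. The antibody then reports whatever virus remains. It can recognise a stock perfectly well and still have nothing to label if capture fails.

Could these virions stay behind some other way? Avidin is positively charged and somewhat sticky, and bare polystyrene adsorbs protein, so I do wonder about nonspecific retention. To mimic real binding, though, it would have to be substantially greater with the conjugate than without it. Your conjugate-free wells have the same plastic, BSA and avidin, and adding PEG tends, if anything, to reduce sticking. The 40 mg/mL block should cover exposed plastic well, and with intact, unaggregated particles there are no clumps to settle and resist rinsing. Matching particle counts also means you aren't loading extra material to compensate for lost infectivity. I can't see sticking producing a false binding signal here.

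So that stock's wells will read at background, about the same as its conjugate-free wells. The virions wash away in the PBS, and the unbound antibody follows at its own wash. You'll see a little raw fluorescence from the plate and residual antibody, but after subtraction the triplicates should scatter around zero.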